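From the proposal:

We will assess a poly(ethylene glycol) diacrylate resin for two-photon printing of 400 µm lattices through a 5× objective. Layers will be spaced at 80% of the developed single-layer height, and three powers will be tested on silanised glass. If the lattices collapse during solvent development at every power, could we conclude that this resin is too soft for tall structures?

Review: Not yet. Every condition shares one untested premise, that geometric overlap makes a bond. Where units meet only at their weakest parts, an assembly can fail even though its material is adequate. Your layers would meet near the tips of elongated voxels, which may be poorly cured. You could reject a usable resin because of how it was sliced.

In methacrylated lactide-caprolactone at 4×, single-layer height overstates workable spacing roughly fivefold, probably for this reason. Higher power and slower writing fail to rescue those stacks, so your power series would not exclude the problem. Whether your resin behaves likewise needs checking.

Please add 400 µm blocks at exposures that single layers survive, sweeping spacing down to below a tenth of the single-layer estimate. Develop them like the lattices and measure their profiles. If spacing is responsible, closer layers should restore shape and height. In that case, retest the lattices at the widest reliable spacing, using faster scans to contain printing time.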